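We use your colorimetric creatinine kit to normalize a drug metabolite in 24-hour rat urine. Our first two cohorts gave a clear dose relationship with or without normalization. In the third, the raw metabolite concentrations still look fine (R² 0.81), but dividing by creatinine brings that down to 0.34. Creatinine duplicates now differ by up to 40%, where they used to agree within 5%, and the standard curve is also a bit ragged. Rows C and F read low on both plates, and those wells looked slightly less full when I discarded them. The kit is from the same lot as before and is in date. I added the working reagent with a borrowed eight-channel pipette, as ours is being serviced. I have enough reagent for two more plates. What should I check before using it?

Check the borrowed pipette, especially channels three and six. Low, underfilled wells in rows C and F on both plates point to short delivery, most likely from poorly seated tips or worn seals.

Fit the tips recommended for that pipette, draw up water and hold it upright for 20 seconds, watching for uneven levels or drips. Then weigh five to ten deliveries per channel at your reagent volume. Each 100 µL should weigh about 100 mg, and channels should agree within about 2%. If reseating or changing tips cures it, carry on. Otherwise, use another checked multichannel, a repeater or a single channel, keeping the time from addition to reading consistent across wells.

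Before committing a plate, run the standards and a few urines in duplicate, including rows C and F and a sample from an earlier cohort. If duplicates agree within 5% and the curve is smooth, rerun the whole third cohort, since the ragged curve affects every result. If they still scatter, make fresh standards and working reagent, mix and spin the thawed urine, and check for bubbles before reading.

If you recorded urine volumes, you can also calculate metabolite excreted per 24 hours now. That uses no reagent and, with complete collections, is a sound endpoint in its own right. In full-day urine from uniformly housed rats, though, raw concentration may track dose as well or better, so compare the two before switching.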